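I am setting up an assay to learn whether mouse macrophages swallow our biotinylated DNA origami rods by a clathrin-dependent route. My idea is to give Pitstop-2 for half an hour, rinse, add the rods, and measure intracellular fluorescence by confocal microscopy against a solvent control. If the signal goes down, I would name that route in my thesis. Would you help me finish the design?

Add a measurement of the rods left outside, and count your cells. Less material inside can reflect less attachment, so it cannot prove an entry block by itself. For DNA nanospheres on cultured endothelial cells, inhibitor pretreatment followed by washout lowers surface signal too. That is only a risk for your macrophages, whose surface signal might fall, hold steady or rise.

To find out, fix the cells and stain exposed biotin with fluorescent streptavidin. Wash, permeabilise, and use a differently coloured streptavidin for the internal rods. Record nuclei and outlines so that you can express each colour per cell and per cell area against its own solvent control.

If treatment costs you cells or makes them smaller, ease the dose or handling and repeat. If they stay healthy with at least as much surface signal, interpret lower uptake in the ordinary way. If they stay healthy with less, a reasonable first attempt is to dilute the rods on control cells until surface staining is equal. In that case, argue for impaired entry only if the treated macrophages still internalise less.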